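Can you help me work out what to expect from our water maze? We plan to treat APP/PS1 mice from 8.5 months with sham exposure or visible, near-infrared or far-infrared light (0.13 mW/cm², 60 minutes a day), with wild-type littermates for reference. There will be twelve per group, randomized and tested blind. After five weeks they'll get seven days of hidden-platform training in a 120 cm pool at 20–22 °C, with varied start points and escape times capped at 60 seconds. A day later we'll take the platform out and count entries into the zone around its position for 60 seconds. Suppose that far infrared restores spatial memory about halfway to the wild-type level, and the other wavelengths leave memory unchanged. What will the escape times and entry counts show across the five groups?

Both of your readouts depend partly on swimming speed, since a slower mouse takes longer to arrive and makes fewer zone entries in 60 seconds. For speed to create or hide your pattern, though, the groups would have to differ substantially. As a rough example, a 10% slowdown turns a 20-second escape into 22 seconds, whereas poor spatial memory can stretch it to 40. APP/PS1 mice at about ten months generally swim competently, and all four transgenic groups share the genotype and the water temperature. The light dose is only about 0.5 J/cm² a day, with negligible heating, so there is little reason to expect a large change in swimming ability. Your tracking records will give speed and path length anyway, and I would expect them to support the memory reading.

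All five groups should start with similarly long escape times, often near the cap, and separate over the following days. Wild-type mice should improve fastest. The sham, visible and near-infrared APP/PS1 groups should improve slowly, with overlapping curves, and the far-infrared group should fall between them and the wild types. Purely as an illustration, day-seven means might be 15 to 20 seconds for wild types, 25 to 30 for far infrared, and 35 to 40 for the other three.

The probe counts should run the other way, with perhaps five entries for wild types, three or four for far infrared, and two for each remaining group. The exact numbers depend on zone size, and halfway in memory need not be exactly halfway on either scale.

With twelve mice per group, the wild-type versus sham gap should be the clearest. The half-sized far-infrared benefit should appear in the means, although noisy entry counts may leave it short of significance, so make far infrared versus sham your planned comparison and analyse training as repeated measures.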